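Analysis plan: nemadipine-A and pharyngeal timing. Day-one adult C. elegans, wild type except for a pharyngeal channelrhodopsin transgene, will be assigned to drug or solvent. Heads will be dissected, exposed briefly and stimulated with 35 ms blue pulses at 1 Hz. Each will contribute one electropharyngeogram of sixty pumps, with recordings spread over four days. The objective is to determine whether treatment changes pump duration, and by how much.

Two endpoints will be scored on every usable pump: R, for corpus repolarization, and the later r, for terminal bulb repolarization. Standard E-to-R scoring can return no difference in such heads even though the drug prolongs contractions filmed in intact paced animals. Evidence that E-to-r recovers the effect is limited, and laboratories report differing results, so the comparison will be made within this dataset.

After excluding each recording's first five pumps, a blinded scorer will mark E, R and r manually. Ambiguous r spikes will be entered as missing, with no substitution of R, and the scorable fraction will be reported by group. Animal means for E-to-R and R-to-r, taken from the same pumps, will undergo two-sided tests.

If r is frequently unreadable or the estimate is noisy, we will film the grinder in intact worms, allowing for poorer drug access. Otherwise, E-to-r will be reported alongside E-to-R if R-to-r changes, and E-to-R will be retained if R-to-r is stable. If neither interval changes, we will increase dose or exposure before declaring the drug inactive.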